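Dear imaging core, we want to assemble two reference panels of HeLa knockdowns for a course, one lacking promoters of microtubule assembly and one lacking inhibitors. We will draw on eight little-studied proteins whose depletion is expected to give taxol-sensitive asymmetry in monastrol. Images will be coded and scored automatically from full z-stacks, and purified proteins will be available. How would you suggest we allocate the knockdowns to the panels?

Thanks for the outline. Subjective scoring is the usual complaint about aster shape, but coded, automated analysis deals with that. The harder matter is that you want opposite categories from candidates chosen for one shared abnormality. An abnormality of unknown origin can gather together things that act in contrary ways, however precisely it is measured. Under the customary reading, all eight would go into the inhibitor panel, and your students could learn from examples that are labelled backwards.

Asymmetry that taxol rescues can also appear when an assembly promoter is depleted. It links a protein to spindle dynamics and leaves the direction open. Other groups' results are mixed, so we cannot say how many of yours are affected, if any, and each needs checking.

Book a regrowth series with us. Keep control and depleted cells on ice for an hour, add warm medium, and fix at intervals, including zero. We will measure prometaphase spindle volumes, with slower recovery suggesting a promoter. Meanwhile, test each protein at 1 µM with 1 mM GTP at 37 °C, once with tubulin too dilute to assemble and once with enough to reveal inhibition. Bring us samples to confirm filaments. Allocate a knockdown only when both results point the same way, and leave the others out.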